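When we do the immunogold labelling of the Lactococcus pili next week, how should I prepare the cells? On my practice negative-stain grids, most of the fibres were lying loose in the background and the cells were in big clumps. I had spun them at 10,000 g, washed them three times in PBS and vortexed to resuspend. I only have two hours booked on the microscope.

Handle the cells as little as possible and do the washes on the grid. Vortexing and repeated hard spins most likely sheared off the pili and packed the cells into clumps.

Grow a static culture in your usual medium, inducing if needed, to an OD600 of about 0.4 to 0.6. Float glow-discharged Formvar/carbon nickel grids on 20 µl drops of culture for 5 to 10 minutes. Nickel avoids the corrosion you get with copper during long incubations. If cells are too sparse or the medium leaves a dirty background, spin once at 1,000 to 2,000 g for 5 minutes and resuspend gently in PBS with a cut tip. Pili themselves can make lactococci aggregate, so let large clumps settle for a few minutes and sample above them.

Move the grids across drops on Parafilm in a humid box, never letting them dry. Rinse in PBS, block in PBS with 1% BSA for 20 to 30 minutes, and incubate for an hour on primary antibody in blocker, trying 1:50 and 1:200. After five 2 minute washes, give them 30 to 45 minutes on 10 nm gold conjugate at about 1:20 to 1:50. Wash again in PBS, fix for 5 minutes in 1% glutaraldehyde, and rinse on five drops of water, since phosphate precipitates uranyl salts. Stain with 1% uranyl acetate for 15 to 30 seconds, blot and dry.

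Try the gentle preparation with plain negative stain this week if you can. If pili still come off, fix in 2% paraformaldehyde for 15 minutes before handling, and quench with 50 mM glycine before blocking.

Make duplicate grids the day before your session, including a no-primary control and ideally a pilus-negative strain, or preimmune serum. Spend the first 20 minutes finding the best grid, an hour imaging isolated cells with attached fibres, and the remainder on controls at the same magnifications.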